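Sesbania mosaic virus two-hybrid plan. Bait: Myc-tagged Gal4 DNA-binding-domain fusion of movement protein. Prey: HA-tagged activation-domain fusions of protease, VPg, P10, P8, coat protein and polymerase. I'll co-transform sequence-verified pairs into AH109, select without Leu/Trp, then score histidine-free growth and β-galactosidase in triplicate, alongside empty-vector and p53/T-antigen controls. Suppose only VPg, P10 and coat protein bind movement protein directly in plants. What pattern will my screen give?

Let's imagine we get the wrong pattern despite perfect controls, and work backwards. Leu/Trp selection shows that both plasmids are present, p53/T-antigen shows that the reporters work, and empty vectors exclude autoactivation. None shows that each viral fusion accumulates.

Could we lose a real partner that way? Its level would have to fall below what a sensitive growth reporter needs. VPg, P10 and coat protein are small, and we have no particular reason to expect that. Poor polymerase expression is more plausible, but it would give the negative we already expect. Myc and HA blots would make those negatives more convincing.

Could the bait instead be stranded on membranes? Some movement proteins are, but this one isn't known as an integral membrane protein, and Gal4 supplies a nuclear localisation signal. Only a fraction needs to reach the promoter.

So we expect movement protein with VPg, P10 or coat protein to give histidine-free growth and β-galactosidase activity, though not necessarily equally strongly. Protease, P8 and polymerase pairs should grow without Leu/Trp but stay at empty-vector background on both reporters, with p53/T-antigen positive.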